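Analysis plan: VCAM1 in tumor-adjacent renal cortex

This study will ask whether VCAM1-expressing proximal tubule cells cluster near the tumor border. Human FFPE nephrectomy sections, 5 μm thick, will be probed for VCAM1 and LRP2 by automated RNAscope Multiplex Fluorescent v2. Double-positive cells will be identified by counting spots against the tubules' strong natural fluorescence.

Photobleaching will fall between AMP3 and the first HRP reagent, since anecdotal evidence indicates that bleaching before hybridization impairs staining. Slides will spend 30 minutes over white light in PBS with 4.5% hydrogen peroxide and 24 mM NaOH, followed by thorough rinsing.

This placement produces countable spots in kidney tumors, but neighboring cortex needs its own check. We will image bleached and unbleached serial sections identically, using POLR2A positive and dapB negative controls. Mapping will proceed with a duration that reduces background, leaves dapB clean and maintains POLR2A-minus-dapB counts.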